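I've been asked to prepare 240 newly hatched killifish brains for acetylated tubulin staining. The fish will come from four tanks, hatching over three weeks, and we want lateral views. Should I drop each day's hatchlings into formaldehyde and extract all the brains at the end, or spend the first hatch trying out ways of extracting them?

The first route commits every specimen to a preservative before I know how I'll take it apart. Cross-linked connective tissue is probably harder to digest, so such a commitment can leave handwork as the only dependable option. For me, that could mean twenty hours of dissection, at five minutes each.

I'll use the first hatch for a pilot. Zebrafish larvae fixed in 2% trichloroacetic acid shed intact brains after brief collagenase treatment, although that is only a lead for killifish.

I'll fix anesthetized fish overnight at 4°C in the acid, made up in PBS with 1% Triton X-100. After washing, they get 1 mg/mL collagenase until they begin to separate, for 20 minutes at most, then more washes and a gentle swirl. Bright-field detail will probably be poor, so I'll adopt the method if enough brains emerge whole, with unbroken fluorescent tracts.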